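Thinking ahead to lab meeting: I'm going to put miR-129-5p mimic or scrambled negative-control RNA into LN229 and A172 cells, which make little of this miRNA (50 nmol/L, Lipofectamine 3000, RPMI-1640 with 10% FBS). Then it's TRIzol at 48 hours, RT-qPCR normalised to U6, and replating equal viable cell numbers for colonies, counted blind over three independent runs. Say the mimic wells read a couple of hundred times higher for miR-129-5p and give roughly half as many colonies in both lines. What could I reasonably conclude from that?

My first question is whether the scrambled RNA could shift endogenous miR-129-5p and distort my baseline. Transfection stress might plausibly move it twofold, but that would only turn a 200-fold difference into roughly 100- or 400-fold. Explaining the whole signal would take near-total suppression by an RNA with no matching sequence. The colony comparison is also safe from this, since the cells have little of the miRNA to lose and both arms get the same lipid and RNA dose.

Next I should consider what that fold change measures. In a 2 mL well, 50 nmol/L is 100 pmol, or roughly 200 million molecules per cell for 300,000 cells, against something like 100,000 Argonaute proteins per cell. TRIzol recovers mimic stuck on surfaces or trapped in endosomes along with the loaded fraction, so the active increase could be much smaller than measured. Still, from a baseline of perhaps tens of copies, even a thousand loaded molecules would be a substantial gain. At the other extreme, heavy loading could displace other miRNAs, though a loadable control at the same dose partly covers that.

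Could the mimic run out before colonies form? With doubling times of roughly one to two days, a 10 to 14 day assay dilutes it by tens to thousands of times. But I replate at 48 hours, when activity should be strong, and early arrest or death is enough to prevent a colony. Dilution would tend to shrink the effect rather than create one.

So I could reasonably conclude that transient miR-129-5p mimic transfection roughly halves colony formation in both LN229 and A172 relative to the control, consistent with a growth-suppressive role. Because I plated equal viable numbers, this isn't simply cell loss before replating. I'd present the qPCR as evidence of delivery, without claiming 200-fold more functional miRNA, and leave the targets, arrest versus death, and the role at natural expression levels as open questions.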